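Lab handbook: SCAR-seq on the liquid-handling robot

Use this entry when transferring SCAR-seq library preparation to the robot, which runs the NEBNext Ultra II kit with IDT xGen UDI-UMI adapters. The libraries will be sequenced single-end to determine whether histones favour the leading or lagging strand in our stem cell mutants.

Most people would simply reuse (F − R)/(F + R) on forward and reverse counts. However, single-end KAPA Hyper Prep SCAR-seq with these adapters appears to read the nascent strand's complement, swapping leading and lagging. That isn't established for other kits, so check.

1. Run H4K20me2 from MCM2-2A mouse embryonic stem cells through this workflow uncorrected, because its leading bias is known.
2. Keep the formula if scores run negative to positive across initiation zones, since that indicates leading.
3. If mirrored, first try multiplying by −1, once, as two flips cancel.
4. Adopt whichever sign makes the control leading-biased.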